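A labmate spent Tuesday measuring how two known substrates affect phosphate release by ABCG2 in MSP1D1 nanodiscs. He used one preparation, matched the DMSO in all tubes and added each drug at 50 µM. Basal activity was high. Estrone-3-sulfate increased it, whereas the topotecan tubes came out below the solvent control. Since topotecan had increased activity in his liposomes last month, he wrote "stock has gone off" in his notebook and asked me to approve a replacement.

Good topotecan is expected to do this. A substrate lowers hydrolysis whenever its loaded cycle is slower than the empty cycle, and moving ABCG2 into nanodiscs speeds up the empty one. Topotecan, which probably hinders closure of the protein, can thus switch from stimulating to slowing. The smaller estrone-3-sulfate shows that there is still room to go faster.

He should keep the data and titrate the same stock against liposomes and newly made discs side by side. The reversal has little replication behind it, but opposite responses to one stock would confirm it in his hands.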